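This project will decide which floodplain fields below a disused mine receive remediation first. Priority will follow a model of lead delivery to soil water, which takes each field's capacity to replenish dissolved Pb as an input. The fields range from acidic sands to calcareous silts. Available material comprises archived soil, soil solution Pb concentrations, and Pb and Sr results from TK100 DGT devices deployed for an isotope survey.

Resupply inputs will come from new Chelex deployments. TK100 releases protons during uptake and appears to mobilize sorbed Pb, raising estimates roughly three- to tenfold. Because weakly buffered soils are likely to be inflated most, the existing data could wrongly send the budget to the sandy fields. Calcareous fields will also be retested, since carbonate does not ensure an unbiased result.

Both resins will be deployed under matched conditions, with fresh solution measurements. We will calculate cDGT = MΔg/(DAt), where M is recovery-corrected bound mass, Δg is diffusion layer thickness, D is the diffusion coefficient, A is window area and t is duration. The model will receive R = cDGT/csolution from Chelex.

Fields with only TK100 data will carry an upper bound and a provisional rank, even where R is below 1. No common conversion factor will be applied. As the mechanism is unconfirmed in soil, we will record interface pH, bulk pH and acid buffering.

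TK100 data will be retained for Sr and isotope ratios, with Pb ratios checked against Chelex wherever sources are mixed.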